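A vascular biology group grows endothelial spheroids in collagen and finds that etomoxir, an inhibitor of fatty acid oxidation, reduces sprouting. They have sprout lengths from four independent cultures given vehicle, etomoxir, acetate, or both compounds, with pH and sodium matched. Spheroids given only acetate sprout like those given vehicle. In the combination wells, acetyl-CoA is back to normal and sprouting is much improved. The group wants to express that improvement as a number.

Start from what contributes to each measurement. Let V be mean log sprout length in vehicle. Etomoxir subtracts a defect d, giving I = V − d. Acetate may impose its own cost c, giving S = V − c. If acetate repairs a fraction f of the defect and these effects add, the combination gives B = I + fd − c.

Rearranging yields (B − I)/(V − I) = f − c/d. Observed rescue therefore understates repair whenever the supplement has a cost. When c approaches d, even complete repair looks like failure. This can happen in airway epithelium, where 5 mM acetate or citrate can itself block differentiation.

Here, acetate-only spheroids sprout normally, so c is approximately zero and the ordinary calculation holds. Compute (B − I)/(V − I) for each culture, then report the mean and its confidence interval. Together with the restored acetyl-CoA, substantial recovery supports a shortage as a contributor to the defect. No additional titration is needed.

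Responses to acetate vary among labs and cell types, so compare S with V again whenever the cells or dose change.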